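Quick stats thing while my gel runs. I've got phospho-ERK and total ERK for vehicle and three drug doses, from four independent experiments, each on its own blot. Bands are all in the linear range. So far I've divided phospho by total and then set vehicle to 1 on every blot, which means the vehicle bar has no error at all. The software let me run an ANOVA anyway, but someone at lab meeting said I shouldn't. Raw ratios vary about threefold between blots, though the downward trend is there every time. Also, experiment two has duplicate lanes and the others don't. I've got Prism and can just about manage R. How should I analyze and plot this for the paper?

Analyze the log of the raw phospho/total ratios with a repeated measures one-way ANOVA, matched by experiment. Your colleague is right, because setting vehicle to 1 leaves it with no variance, which breaks the ordinary ANOVA's assumptions. Logging turns the threefold blot differences into offsets, which the matching removes.

First average the duplicate lanes in experiment two, after logging. They are technical replicates, so n is still four.

In Prism, make a Column table with four rows for experiments and four columns for treatments, and enter the log2 ratios. Choose repeated measures ANOVA, then Dunnett's test against vehicle. With so few experiments I'd assume sphericity, provided the dose effects show broadly similar scatter. If your main question is dose dependence, use the test for linear trend instead, which treats doses as evenly spaced steps. Raise 2 to the power of each difference (dose minus vehicle) and its confidence limits to get fold changes.

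For the figure, plot fold change from vehicle on a log axis, showing all four experiments as distinct symbols with the geometric mean and model-based 95% confidence interval at each dose. Vehicle can simply be a dashed line at 1. The legend could read, "Data are shown relative to vehicle. Log-transformed ratios before normalization were analyzed by repeated measures ANOVA with Dunnett's test (n = 4 independent experiments)."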